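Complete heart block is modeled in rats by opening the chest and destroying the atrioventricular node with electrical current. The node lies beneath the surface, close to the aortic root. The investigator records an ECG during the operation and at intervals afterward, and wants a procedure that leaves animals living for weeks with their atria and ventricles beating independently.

Keep the electrode on the outside of the heart, using a smooth, blunt tip about 0.8 mm across. This choice follows from how the lesion forms.

Monopolar current heats tissue near the contact point, and the injury extends some way below it. In a rat, that depth is enough to include the node. Burying a needle is therefore unnecessary. It is also dangerous, since coagulated muscle grips the metal and rips as the needle comes out, often causing death within the hour.

Anatomy then sets the width. The contact site is a narrow strip beside the aorta. A tip of 2 mm generally reaches the vessel wall and causes fatal hemorrhage, whereas 0.8 mm leaves clearance.

To make the electrode, polish the end of a straight 3 cm wire of that diameter and attach it to the pencil with insulating tape. Under anesthesia, ventilation and analgesia, open the right third intercostal space. Hold back the auricle with a pointed cotton swab, since forceps can slip or draw blood. Locate the fat pad between auricle and aortic root, and set the tip lightly on the myocardium between pad and aorta, sparing the vessel.

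Heating depends on power and time, so pair 20 W with 5 seconds or 25 W with 3 seconds in coagulation mode. A disabled node leaves P waves unrelated to a slow, steady ventricular rhythm. If conduction persists after a minute, give one more application. Observe for two hours, when deaths and recovery are likeliest.

Because injured tissue can recover, take five-minute ECGs after one, two and four weeks, and compare nodal trichrome staining with unpowered shams.

Laboratories disagree, and needles have worked in some hands. Nor is 0.8 mm a proven optimum, particularly outside males of about 200 g. Check your own setup by dividing the number with lasting block by the total operated on.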